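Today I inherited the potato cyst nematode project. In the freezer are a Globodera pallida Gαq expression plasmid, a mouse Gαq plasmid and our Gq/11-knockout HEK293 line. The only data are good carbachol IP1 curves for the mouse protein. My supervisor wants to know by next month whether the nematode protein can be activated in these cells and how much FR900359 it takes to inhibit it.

Swapping plasmids in the mouse protocol is tempting, but a nematode Gαq can give nothing under those conditions. I might then try the chaperone RIC-8A, see nothing, try more M3 receptor, see nothing again and give up. Yet two additions that fail separately can be necessary together, possibly because folding and receptor coupling are both limiting. I will therefore begin with both.

1. My main dish, 10 cm with 2.8 million cells, gets 3 µg Gαq, 2 µg RIC-8A, 0.6 µg M3 and 2.4 µg empty vector in 24 µg polyethylenimine.
2. Parallel dishes omit RIC-8A, M3 or both, with vector making up the difference. Each of the four mixes needs a control without Gαq. I will carry the mouse protein along, although its success only validates the assay.
3. After 48 hours, I will dispense 50,000 cells per well into a 384-well plate and stimulate for 40 minutes at 37 °C in LiCl buffer, with a carbachol series reaching 100 µM.
4. My response is stimulated IP1 concentration minus unstimulated IP1 concentration. I will trust it only if it climbs with dose and exceeds its own control across three separate transfections. Flat results throughout would send me to check expression and localization before any verdict on activity.
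5. For the FR900359 titration, my own curve will set the carbachol dose, because the response may peak below the top concentration.
6. Finally, I will confirm inhibition by calcium mobilization and list the two potencies separately, as they need not agree.

I should tell my supervisor that the joint requirement rests on a single cyst nematode protein with M3, that the mechanism is unproven and that experience elsewhere is mixed. The omission dishes are how I will find out whether it applies to Globodera.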